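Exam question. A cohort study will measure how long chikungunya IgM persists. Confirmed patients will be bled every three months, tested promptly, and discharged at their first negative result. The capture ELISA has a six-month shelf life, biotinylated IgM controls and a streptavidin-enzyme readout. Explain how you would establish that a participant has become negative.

Model answer. The endpoint is a disappearing signal, and the controls test only part of the system that generates it. In any such design, decay in the untested part can pass for decay in the subject.

Biotinylated IgM links the plate directly to streptavidin-enzyme, leaving antigen and detection antibody untested. If either weakens, through age or a change of lot, participants will appear to lose their IgM on valid plates. They will be discharged early, and persistence will be underestimated.

I would record a negative only when an independently confirmed chikungunya IgM serum reads positive in the same run. It should be weak but consistently positive, like the waning samples that matter here, and accompanied by a negative serum. Each replacement lot would first face 8 to 10 known negative, weak and strong sera. If a run misses the weak control, nobody is discharged until retested in a run that detects it.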